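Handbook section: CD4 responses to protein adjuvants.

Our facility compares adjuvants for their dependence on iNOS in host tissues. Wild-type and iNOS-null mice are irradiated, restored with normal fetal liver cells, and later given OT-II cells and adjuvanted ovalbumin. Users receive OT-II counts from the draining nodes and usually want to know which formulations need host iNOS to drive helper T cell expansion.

Users normally compare OT-II totals between hosts, which confuses failed recruitment with reduced division and can invert the answer.

1. Include unimmunized animals for each host type, because baselines may differ.
2. Run both unirradiated genotypes likewise, because trapping can be normal in intact nulls yet fail after irradiation.
3. Divide each group's immunized geometric mean node cellularity by its unimmunized value. Check every adjuvant, since the defect's generality is unknown.
4. Score expansion only where swelling is comparable. A ratio near one beside swollen controls leaves iNOS dependence undetermined.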